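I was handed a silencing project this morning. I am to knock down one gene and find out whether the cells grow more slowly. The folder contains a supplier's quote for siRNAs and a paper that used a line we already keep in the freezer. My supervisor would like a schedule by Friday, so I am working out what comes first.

First I need evidence that there is anything to silence. The paper cannot settle that, since relative qPCR scales even a trace signal to one. I'll pull untreated controls from several unrelated RNA-seq studies of this line and calculate 1,000,000 × my gene / the protein-coding total. If that stays below about one while the housekeeping gene TBP is well detected, I'll look for another line, because siRNA would probably do nothing or act off target. Stocks differ, so I'll test ours too. I won't book a transfection until expression is clear.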